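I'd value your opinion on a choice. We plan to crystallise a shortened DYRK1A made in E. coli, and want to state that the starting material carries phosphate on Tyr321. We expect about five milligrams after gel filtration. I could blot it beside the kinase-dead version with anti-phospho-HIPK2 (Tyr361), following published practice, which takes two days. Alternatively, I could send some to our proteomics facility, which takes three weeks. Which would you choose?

Ask where each method gets its information about position. In the quicker one, it comes entirely from the label on the probe, because the control erases the enzyme's work everywhere. A probe that strays to other modified sites goes just as dark on that control as one that binds only its advertised target.

Your blot could therefore look perfect while exaggerating phosphorylation of the activation loop. Indeed, the HIPK2 antibody gives a band with bacterially produced DYRK1A-Y321F, which has no Tyr321 to phosphorylate. Other autophosphorylated tyrosines are probably responsible, and their share of the wild-type signal is unknown. Published practice and similar sequences don't alter that. The two lanes would justify "tyrosine autophosphorylation", and although Tyr321 is an independently established site, they wouldn't demonstrate it in your shortened protein.

Since you need the residue and have material to spare, use the facility. Send an aliquot of the very batch going into crystal trials, along with the construct sequence, and request tandem mass spectrometry. Ask for fragment ions that place the phosphate on Tyr321 itself, since a peptide's mass alone won't distinguish neighbouring sites. You can run the blot meanwhile as evidence of active folding, but write the sentence about Tyr321 only once the spectra support it.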